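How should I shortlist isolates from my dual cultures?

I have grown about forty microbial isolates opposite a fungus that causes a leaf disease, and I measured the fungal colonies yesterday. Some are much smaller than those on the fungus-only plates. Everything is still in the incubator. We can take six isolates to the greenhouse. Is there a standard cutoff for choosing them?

Best answer: No size cutoff will identify the killers, because a small colony may recover and a large one may have died after spreading. Move an equal plug of the fungus from every plate to fresh agar, avoiding the antagonist. Once the fungus-only plugs have grown well, calculate 100 × treated regrowth/control regrowth. Zero suggests killing. Choose on this value together with inhibition, keeping both killers and strong suppressors. Use at least two pathogen strains, since killing can be strain-specific, and include a non-antagonistic isolate, since even an inactive neighbor reduces growth.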